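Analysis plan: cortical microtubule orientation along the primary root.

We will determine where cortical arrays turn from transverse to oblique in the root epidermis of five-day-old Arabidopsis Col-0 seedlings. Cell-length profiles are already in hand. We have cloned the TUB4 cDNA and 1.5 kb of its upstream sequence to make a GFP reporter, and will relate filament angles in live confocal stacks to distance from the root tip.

The reporter will carry a Thr166-to-alanine substitution (T166A), numbered from tubulin's initiator methionine. Wild-type GFP-TUB4 labels shoot microtubules but stays cytosolic in roots, leaving few filaments whose angles could be measured. T166A strongly promotes incorporation. Additional wild-type transformants are unlikely to help, and 35S expression reduces seedling growth and survival.

We will fuse GFP to the N-terminus of full-length TUB4(T166A) under the native promoter, then apply three checks before analysing angles.

1. About ten independent lines will be screened in root epidermis for distinct filaments over low background, alongside a wild-type fusion.
2. Labelling will be scored as filaments crossing a transect divided by its length. Intensity peaks must coincide with an independent microtubule label.
3. Root elongation, skewing and cell-file twisting will be compared with untransformed Col-0, because reports of normal growth are only qualitative.

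In lines that pass, we will measure angles relative to the cell's long axis and plot them against distance from the tip. Normal dynamics are not established, so any later rate measurements will require comparison with an independent marker.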